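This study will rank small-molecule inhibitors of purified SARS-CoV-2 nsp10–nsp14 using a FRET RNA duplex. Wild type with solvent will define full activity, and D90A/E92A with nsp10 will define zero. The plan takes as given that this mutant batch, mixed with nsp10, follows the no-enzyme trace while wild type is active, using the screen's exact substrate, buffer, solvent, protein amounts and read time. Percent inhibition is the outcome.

Control validity must be established locally, since labs differ over this mutant, and it can show slow, nsp10-dependent activity on 2-aminopurine RNA. Here the necessary comparison is already in hand: the same batch matches the blank under screening conditions. Its activity will be recorded as not detected, with a limit set by diluted wild type, and rechecked if the batch or assay changes. We will retain it as the zero control and calculate inhibition from slopes as 100 × (wild type − test well)/(wild type − mutant).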